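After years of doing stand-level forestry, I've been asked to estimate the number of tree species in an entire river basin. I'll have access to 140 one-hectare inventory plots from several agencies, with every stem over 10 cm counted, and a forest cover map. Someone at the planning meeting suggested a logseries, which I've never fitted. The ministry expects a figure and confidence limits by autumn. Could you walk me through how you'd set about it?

I'd use the logseries for the main estimate, provided it fits, with Chao2 as a lower benchmark. Your plots cover so little of the basin that Chao2 alone will probably fall well short.

Start with the names, which will take longest. Standardise them against World Flora Online, check that all agencies used the same diameter rules, and have a botanist review species recorded only once. Unnamed morphospecies can't be matched between agencies without vouchers. Then overlay the plots on your map, and if a major forest type is missing, add plots there before autumn if you can.

Fitting takes one line in R: give the pooled species counts to fisher.alpha in the vegan package. Estimate the basin's total stems, N, by multiplying each forest type's area by its mean stem density and summing. Richness is then S = alpha × ln(1 + N/alpha). For example, an alpha of 100 and 500 million stems give about 1,540 species. Doubling N adds only about 70, so alpha matters far more than map precision.

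Check the fit by comparing the observed number of single-stem species with the prediction, which is roughly alpha. Also plot alpha as you add plots in random order. If it is still climbing at 140, your total is probably low, as often happens when species are clumped. Fit a Poisson lognormal too, using the sads package, since it usually implies fewer rare species and shows how much the model matters.

For limits, avoid Fisher's variance for a species count, about alpha × ln 2, which ignores how little you sampled and makes them several times too narrow. With s species observed, U = S − s unseen and far more stems than alpha, use Var(S) ≈ U + U²/(s − alpha), and take S ± 1.96√Var(S). This covers chance variation in the number unseen and uncertainty in the fit, but not clumping. So also resample plots or plot clusters within forest types 1,000 times, recalculating S, and use those limits if they are wider. Resampling loses rare species, so centre that spread on your original estimate. Both sets of limits assume the model holds across the basin, and the uncertainty between models is usually larger.

Give the ministry the observed count, a rounded estimate with limits, and the range across methods, all for trees over 10 cm. Compare these with herbarium records first, because a verified basin checklist longer than your estimate overrules it.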